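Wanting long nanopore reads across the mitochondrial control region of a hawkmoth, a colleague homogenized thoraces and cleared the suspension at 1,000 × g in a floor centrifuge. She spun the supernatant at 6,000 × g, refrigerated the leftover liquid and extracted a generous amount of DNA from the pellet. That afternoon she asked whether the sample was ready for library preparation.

Much of the nuclear DNA in homogenized moth thorax stays suspended at 1,000 × g and comes down in the following spin. Whatever the sequencer, her pellet is therefore unlikely to beat total DNA. She should spin the refrigerated liquid at 13,000 × g for 10 minutes at 4 °C and extract that pellet instead. Because 6,000 × g is unproven for her species and rotor, she should compare mitochondrial-to-nuclear qPCR ratios in both pellets and whole tissue, adjusting the middle spin between 2,000 and 8,000 × g if separation is poor.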